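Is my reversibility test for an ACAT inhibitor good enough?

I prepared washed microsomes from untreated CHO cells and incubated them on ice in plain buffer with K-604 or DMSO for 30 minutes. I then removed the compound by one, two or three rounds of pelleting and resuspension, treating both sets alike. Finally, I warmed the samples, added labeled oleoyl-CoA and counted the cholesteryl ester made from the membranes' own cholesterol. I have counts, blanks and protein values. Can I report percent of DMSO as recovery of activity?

Dividing treated counts by vehicle counts is the standard calculation, and it can mislead when ACAT was inhibited in living cells. There, cholesterol gathers around the blocked enzyme within minutes. An oleate pulse after washout reflects that extra substrate and can exceed vehicle, so recovery has to be measured in solubilized lysates given excess cholesterol in mixed micelles.

Your compound, however, first met the enzyme in isolated membranes on ice. No cell was delivering cholesterol, and without acyl-CoA the DMSO membranes were not consuming any. Both sets entered the reaction with the same supply, so go ahead with your comparison.

Subtract the blank from each count and divide by reaction time and protein assayed. Use protein measured after the final resuspension, because each spin loses some membrane. Then calculate 100 × treated rate ÷ DMSO rate, pairing samples with the same number of washes. Make sure the reaction is linear with time and protein, and include an unwashed pair to show how much inhibition you started with.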